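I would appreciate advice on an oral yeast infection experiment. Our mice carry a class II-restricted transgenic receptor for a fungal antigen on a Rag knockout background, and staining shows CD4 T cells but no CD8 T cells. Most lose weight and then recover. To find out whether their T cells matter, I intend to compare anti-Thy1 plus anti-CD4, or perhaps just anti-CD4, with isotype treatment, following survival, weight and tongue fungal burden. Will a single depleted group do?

Wholesale depletion can mask T cell effects when two subsets interact, because losing one may be worse than losing both. This varies between models and should be checked with separate depletions wherever both exist. Your mice have only CD4 T cells, so no CD8 response can be left unrestrained, and one depleted group will do.

Use anti-CD4 alone, since anti-Thy1 also targets many innate lymphoid cells. Verify depletion in the tongue, maintain it through recovery, and compare survival with isotype controls by log-rank test, alongside daily weights and final fungal burden.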